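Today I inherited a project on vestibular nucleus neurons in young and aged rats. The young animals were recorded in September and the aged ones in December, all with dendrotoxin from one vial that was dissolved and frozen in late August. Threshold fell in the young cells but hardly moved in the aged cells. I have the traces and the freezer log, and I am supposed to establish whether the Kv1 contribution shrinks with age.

I notice that the older rats also got the older toxin. Frozen dendrotoxin can weaken within weeks despite correct preparation, which could produce this whole difference. Plotting effect against aliquot age will not separate the explanations, since the two ages rose together.

My first job is to perfuse a leftover aliquot through our rig onto large deep cerebellar nuclear neurons. If their threshold falls, the December recordings gain support. If it does not, I cannot date the loss, and I need fresh toxin with the age groups interleaved. I would retire that stock after four weeks, but run positive controls too, because the cutoff is poorly established.

I also need to see how threshold was compared. I may be looking for just 1.5 to 4 mV, and a depolarized cell can conceal that through sodium channel inactivation. The protocol should block fast synaptic transmission, restore the baseline interspike voltage with steady current, and take threshold at 10 V/s from averages of 50 or more peak-aligned spikes. For now, I cannot attribute anything to aging.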